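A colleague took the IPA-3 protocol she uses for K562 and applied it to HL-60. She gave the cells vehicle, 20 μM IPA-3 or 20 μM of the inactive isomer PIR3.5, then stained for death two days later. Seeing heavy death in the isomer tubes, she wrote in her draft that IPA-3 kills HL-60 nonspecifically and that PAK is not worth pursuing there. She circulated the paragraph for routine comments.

The draft's conclusion does not follow. PIR3.5 can be much more lethal than IPA-3 in HL-60 despite being mild in other lines. The reason is unknown, so its toxicity cannot stand in for IPA-3's side effects. Her control has failed, which leaves the mechanism open.

Since evidence for this behavior is limited, she should repeat vehicle and both compounds at 5, 10 and 20 μM in each line, holding density and duration constant. Wherever PIR3.5 causes substantial death, she should report it and make no background correction.

She should then try an unrelated PAK inhibitor and genetic depletion, verifying both by phospho-PAK2 Ser141. PAK becomes the explanation only if independent suppression, comparable to that from two hours of IPA-3, also kills.

Any comparison with K562 needs an exposure measurement too, because accumulation varies with line and crowding. She can read unstained cells by flow after an hour (excitation 405 nm, emission 450 nm), subtract untreated from treated mean fluorescence, and divide by diameter cubed.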